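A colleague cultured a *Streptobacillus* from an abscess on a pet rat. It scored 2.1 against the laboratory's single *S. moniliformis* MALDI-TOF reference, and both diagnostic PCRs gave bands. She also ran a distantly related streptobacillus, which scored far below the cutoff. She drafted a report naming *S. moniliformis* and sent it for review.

Most people would likewise begin with the score and PCRs, but together these establish only the genus. Her control shows that distant species fail. A close sister lacking its own library entry can still reach 2.0 and amplify in both assays, and rats can carry such relatives. She should issue "*Streptobacillus* sp." with a presumptive species comment. If the species matters, she needs sequence comparison with type strains, using genome identity of at least 95–96% to settle doubt. Laboratories' findings are few and inconsistent, so she should check her system with a verified near relative.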